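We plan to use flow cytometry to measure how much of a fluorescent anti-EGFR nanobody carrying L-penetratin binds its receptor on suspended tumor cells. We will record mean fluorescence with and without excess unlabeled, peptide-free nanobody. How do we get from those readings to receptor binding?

Each reading sums receptor and off-target signal, so:

Drop on blocking = displaced receptor signal + displaced off-target signal.

The last term cannot be assumed zero. In radiotracer monolayer assays, plain nanobody partly blocks this kind of conjugate even on nominally EGFR-negative HEK293 cells. Whether that carries over to cytometry isn't established, so stain verified receptor-free cells with and without blocker too. If their fluorescence falls, try:

Estimate = tumor-cell drop − receptor-free drop.

This unvalidated step assumes equal displaceable background on both lines. Present it as an estimate next to the uncorrected drop.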